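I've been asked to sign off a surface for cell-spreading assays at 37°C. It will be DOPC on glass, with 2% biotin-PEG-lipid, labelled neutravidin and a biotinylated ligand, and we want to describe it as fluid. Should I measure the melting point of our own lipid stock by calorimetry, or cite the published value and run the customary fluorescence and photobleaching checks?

Either way, I would be using a property of bare lipid to describe a coated membrane. That can fail when assembly nudges a transition past the working temperature. In DMPC/DPPC a few degrees above melting, neutravidin apparently induces gel islands that neither spoil uniform fluorescence nor prevent full recovery.

But this needs a transition within reach. DOPC melts at around −17°C, more than fifty degrees below my assay, and a shift of several degrees leaves it comfortably liquid. Refining that number by calorimetry would change no decision.

I'll take the second route. I'll cite the published transition, inspect the coated bilayer for even coverage, and bleach a few spots at 37°C to confirm that it is continuous and the ligands are mobile.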